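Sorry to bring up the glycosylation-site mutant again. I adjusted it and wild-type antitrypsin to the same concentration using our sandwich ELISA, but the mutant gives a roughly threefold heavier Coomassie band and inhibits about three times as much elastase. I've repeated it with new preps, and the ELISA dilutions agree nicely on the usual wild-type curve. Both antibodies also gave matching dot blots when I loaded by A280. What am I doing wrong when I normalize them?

Your ELISA is probably underreading the mutant about threefold against the wild-type curve, so matching by ELISA gives you three times as much protein. Coomassie and elastase inhibition agree on that, which suggests roughly normal activity per molecule.

Your checks don't exclude this. Parallel dilutions can hide a constant bias, and dot blots test each antibody separately on immobilized, partly unfolded protein. The missing glycan could still affect capture from solution, or capture could change the mutant's shape at the detection epitope, even a distant one. The mechanism is uncertain, but the fix is the same.

1. Normalize by A280, provided the preps look clean, using each sequence's extinction coefficient. Work in molar units, since the glycan adds mass without absorbing. Your existing A280 readings may already show the threefold discrepancy with the ELISA.

2. Repeat the gel and elastase titration at equal A280. Matching bands and inhibition would confirm it. Treating the gel samples with PNGase F makes the bands easier to compare.

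3. If you need the ELISA for crude samples, read each variant against its own purified standard, made in the same host and quantified by A280, or find a pair that recovers both equally. To rescue earlier mutant readings, titrate both standards together in sample matrix. Divide those readings by the mutant's ratio of apparent to known concentration, provided it's constant across dilutions.

If the preps aren't clean enough for A280, use densitometry against purified antitrypsin, or quantitative mass spectrometry on a shared peptide. Avoid normalizing by elastase inhibition if activity is what you're comparing, since that would erase any real difference.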